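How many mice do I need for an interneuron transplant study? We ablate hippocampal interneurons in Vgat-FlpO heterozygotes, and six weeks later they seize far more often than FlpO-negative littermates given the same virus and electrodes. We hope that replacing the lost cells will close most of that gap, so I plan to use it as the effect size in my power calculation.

Best answer: That gap could leave you badly underpowered, because much of it may be unrelated to cell loss. Operated carriers can seize without ablation, sometimes about as often as mice ablated weeks earlier. Few data exist across colonies, so run a pilot. Randomize identically operated carriers to inducible ablation or control treatment. After two weeks of recovery, record a baseline week, treat, and continue through your planned endpoint. Subtract the controls' mean change in seizure frequency from the ablated animals' mean change. Power the transplant study to detect a plausible fraction of that excess.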